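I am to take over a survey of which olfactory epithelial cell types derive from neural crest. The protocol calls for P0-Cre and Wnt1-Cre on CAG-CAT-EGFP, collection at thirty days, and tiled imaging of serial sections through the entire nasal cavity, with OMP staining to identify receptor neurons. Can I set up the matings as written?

The obvious worry is overlooking scattered clusters, but imaging the whole cavity covers that. What bothers me more is that my confirmation uses the same signal as my first measurement. One failure would then produce two reassuring answers. I remember that two DNA damage markers from one pathway can disappear together while the breaks remain, possibly because signalling has faltered.

For me, the common link is EGFP. If neurons cannot display it, I will wrongly strike them from the lineage twice.

And that can happen: CAG-CAT-EGFP may show no postnatal receptor neurons under either driver, despite labelled neighbours, while P0-Cre with ROSA26-lacZ shows a subset. Not every lab sees the same thing, so I need my own comparison.

I will add ROSA26-lacZ matings and stain both reporters with antibodies. I will also breed germline-recombined controls, looking for close to 100% labelling of each cell type at thirty days, and verify recombination at the stage when my drivers act. Until both checks pass, I will record blank neurons as uninformative.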